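A neuroscientist would naturally expect stimulated neurons to make c-fos, the standard activation marker. Yet in mouse hunger neurons, an engineered Gs-coupled receptor can drive days of feeding with no detectable rise in it. Nobody knows why, but another marker, phosphorylated CREB, reveals the response. A test that watches one consequence of an activity misses cases lacking that consequence.

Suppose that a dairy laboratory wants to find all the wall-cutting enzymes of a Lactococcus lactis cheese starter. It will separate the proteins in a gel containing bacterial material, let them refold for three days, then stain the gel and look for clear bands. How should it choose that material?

Clearing, like c-fos, is only one possible consequence, and a nicked wall may stay put. Weak enzymes could therefore drop off the list. Here, though, one can keep the signal and make it easier to produce.

One Enterococcus faecalis enzyme leaves no band on its own strain's walls but clears autoclaved cells of a less cross-linked mutant, probably because that looser mesh falls apart sooner. In Lactococcus this is a suspicion to test. Obtain a poorly cross-linked derivative of the starter itself, since changing strains can cost sensitivity. Compare autoclaved mutant and parental cells at about 0.2% weight/volume. Try each with and without acid stripping of wall polymers, which helps some enzymes and silences others.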